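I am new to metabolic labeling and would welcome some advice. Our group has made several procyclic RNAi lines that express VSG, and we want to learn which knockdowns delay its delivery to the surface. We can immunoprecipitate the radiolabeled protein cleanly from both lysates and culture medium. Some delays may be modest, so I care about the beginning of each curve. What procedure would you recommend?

Standard practice is to chase by diluting tenfold, but that can leave labeling running for up to 30 minutes in lines like these. Synthesis then offsets the disappearance of full-length VSG, which can pass for a modest delay. Plan on cycloheximide unless you can show it is unnecessary.

Begin with a half-hour check, since the behavior has had little replication and some cells lack it. Split induced and uninduced cultures between plain medium and medium giving 10–100 µg/mL drug. Collect at 0, 5, 10, 20 and 30 minutes, and total the cellular full-length and released signals. If plain medium gives a flat total, use it. If the total grows, take the lowest dose that prevents growth.

For the real runs, label for about 15 minutes at 10⁸ cells/mL, then add nine volumes of prewarmed medium with that dose already included. Chill the zero sample at once and follow the rest for four hours, handling controls identically. Also compare late decay with a drug-free chase, as arresting translation could alter transport.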